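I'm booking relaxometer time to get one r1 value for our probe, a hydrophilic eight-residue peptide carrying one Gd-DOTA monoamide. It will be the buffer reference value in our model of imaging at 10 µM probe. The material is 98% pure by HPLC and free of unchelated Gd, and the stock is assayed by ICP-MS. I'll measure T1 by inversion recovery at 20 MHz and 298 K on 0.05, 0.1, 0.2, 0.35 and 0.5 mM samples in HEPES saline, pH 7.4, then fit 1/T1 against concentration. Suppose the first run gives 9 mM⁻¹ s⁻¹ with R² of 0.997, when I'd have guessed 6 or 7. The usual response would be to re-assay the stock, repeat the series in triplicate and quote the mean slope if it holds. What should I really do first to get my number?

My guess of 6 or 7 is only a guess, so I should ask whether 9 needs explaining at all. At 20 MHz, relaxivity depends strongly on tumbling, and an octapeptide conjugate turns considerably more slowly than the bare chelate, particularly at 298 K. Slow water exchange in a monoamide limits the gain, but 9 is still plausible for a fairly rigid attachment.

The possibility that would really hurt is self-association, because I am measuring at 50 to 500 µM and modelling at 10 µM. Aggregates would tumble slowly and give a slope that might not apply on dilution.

Nothing I have checked bears on that possibility. HPLC establishes purity and ICP-MS counts gadolinium, but neither tells me whether the molecules travel alone in saline. Fitting one slope assumes a constant relaxivity, and even my weakest sample is five times the concentration I care about. Another assay and three more slopes would leave that assumption untested.

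I could not predict association from this sequence, which if anything argues against it. That short, hydrophilic peptide chelates can nevertheless do it is something learned only by measuring them. The apparent association can raise r1 about twofold from tens of micromolar to a few millimolar, gradually enough for a narrow series to look straight. The evidence is narrow, so I need to find out for my own probe.

I will first measure about eight concentrations from 0.01 to 2 mM, calculate each sample's r1 from its rate minus the buffer rate, and plot those values against log concentration. I will replicate the lowest samples between matched blanks at a steady 298 K, since a small background error would create a false trend there. A flat plot lets me keep the ordinary slope. If it climbs, the model gets the value near 10 µM, quoted with its concentration and uncertainty.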